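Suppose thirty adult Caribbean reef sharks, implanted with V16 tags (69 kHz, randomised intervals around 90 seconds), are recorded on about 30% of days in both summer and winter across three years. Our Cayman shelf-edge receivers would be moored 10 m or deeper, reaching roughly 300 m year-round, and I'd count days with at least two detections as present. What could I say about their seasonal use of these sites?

The detail to check is the 90-second interval combined with your two-detection rule, since a shark has to stay in range long enough to be heard twice. A 300 m range gives a listening zone about 600 m across. At a rough cruising speed of 0.5 to 1 m/s, a central crossing takes 10 to 20 minutes, enough for about 7 to 13 transmissions. Even a pass 250 m from the receiver covers about 330 m of the zone and allows roughly four or more. Only brief passes along the edge are likely to fall short, and the shark has the rest of the day to register. With the same tag interval and range in both seasons, those few misses will not materially affect the comparison.

You could therefore say that the tagged adults use these shelf-edge sites year-round, and are present about as often in summer as in winter, on roughly three days in ten. Seeing this across three years is good evidence against a wholesale seasonal departure or a strong summer or winter aggregation at these sites.

That 30% describes days on which a shark came within range of your receivers. On the remaining days it could have been just along the reef or much farther away, so report the figure as a residency index for the monitored sites.

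I would calculate days present divided by days monitored for each shark in each season and year, then estimate the summer-winter difference with shark as a random effect. The confidence interval will show how large a seasonal change you can exclude, and the individual values will show how widely the pattern is shared. A fair summary would be: “Tagged adults used the monitored sites in both seasons, with no evident seasonal difference in the proportion of days present.”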